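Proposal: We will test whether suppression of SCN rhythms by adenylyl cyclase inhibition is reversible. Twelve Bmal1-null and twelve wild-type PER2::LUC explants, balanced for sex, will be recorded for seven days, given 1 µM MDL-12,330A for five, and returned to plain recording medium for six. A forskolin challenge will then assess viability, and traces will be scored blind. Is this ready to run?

Review: My concern is that the same exit from treatment is assumed to suit two quite different oscillators. Where rhythm arises only from cells signalling to one another, a procedure that releases normal tissue may leave the network stalled. An experiment that stops there can record a delay as a permanent loss.

The Bmal1-null explants are such a network, and your six days in plain medium are likely to yield mostly arrhythmic traces. Beside the recovered wild types, these would look like irreversible suppression peculiar to the mutant. The forskolin challenge would then disturb the slices before you could learn otherwise.

Please revise before running. After prolonged MDL-12,330A, wild types recover immediately, but almost all Bmal1-null slices need a second medium change. Nobody knows why, and the observation rests on little evidence, so the timings are only suggestions.

Keep your six days, then transfer the inserts again into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Extra rinses on the first day are an untested substitute. Give wild-type and vehicle-treated slices identical changes, and move an additional mutant group into fresh drug each time, to see whether handling alone restarts rhythms. Record for at least a week after the second washout, and hold the forskolin until that recording is finished.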